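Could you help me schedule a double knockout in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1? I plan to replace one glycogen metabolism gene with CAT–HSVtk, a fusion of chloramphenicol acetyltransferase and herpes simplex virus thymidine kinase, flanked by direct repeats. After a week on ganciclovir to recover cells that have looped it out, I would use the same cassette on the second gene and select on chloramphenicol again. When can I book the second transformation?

Book it at least three weeks after counterselection begins, plus time for cloning and PCR, and change the drug. Ganciclovir only slightly slows Ha1 cells carrying CAT–HSVtk, even at 2 mg/mL. You would take chloramphenicol-resistant cells into the second transformation, where they would grow whether or not they received new DNA.

Use 5-fluoro-2′-deoxyuridine (5-FdU). In this strain, 10 µg/mL kills most marker-bearing cells within seven days and spares wild type.

1. Start your single mutant at an OD750 of 0.2 in 1 mL of MA medium, pH 2.0, with 10 µg/mL 5-FdU and no chloramphenicol.
2. Hold it in a 24-well plate without shaking at 42 °C, in 2% CO₂ and continuous light of 30 µmol photons m⁻² s⁻¹.
3. Keep the plate through the die-off, because marker-free cells take about three weeks to grow out.
4. Isolate clones and test the first locus by PCR, since a survivor could still hold the cassette.

Transform the second gene only in a clone whose PCR confirms excision.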